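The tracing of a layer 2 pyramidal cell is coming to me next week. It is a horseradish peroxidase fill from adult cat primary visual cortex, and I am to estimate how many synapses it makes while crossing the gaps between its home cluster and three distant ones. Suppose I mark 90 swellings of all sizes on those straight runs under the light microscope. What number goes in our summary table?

Entering 90 would overstate it. On these runs only about half the swellings are synaptic, and the rest are bulges with mitochondria but no vesicles. Cluster boutons almost all form synapses, so I will tally them apart at one each. Weighting the runs by 0.4 to 1 gives 36 to 90. Serial electron microscopy is for a conclusion that flips within that interval, and this table only describes the cell. I will enter 36 to 90 synapses, with 45 as a working estimate.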